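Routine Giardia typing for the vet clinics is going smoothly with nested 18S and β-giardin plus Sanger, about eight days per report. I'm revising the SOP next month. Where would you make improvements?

I would keep both loci and add gdh routinely. Multicopy 18S gives you sensitivity and β-giardin better discrimination, but both can favour the same assemblage in a mixture, so clean, matching reads can hide A or especially B. As gdh often fails, tpi or assemblage-specific PCRs are also worth trying. The bias may vary with primers, so check your panel on known DNA mixtures.

Next, write down the interpretation rules. Require reads in both directions, compare them with a fixed, curated reference set, and report every assemblage found at any locus. Treat disagreements and double peaks at diagnostic positions as probable mixtures, repeating surprising results. Failed amplification should be reported as untypeable so that nobody reads it as negative. Standard wording also helps the vets: C and D are mainly canine, F is mainly feline, and A and B are potentially zoonotic, without proving transmission within a household. With only C, D or F, report zoonotic status as "undetermined", reserving "none detected" for when assays able to reveal A and B in mixtures have worked.

At the bench, make sure the SOP carries an extraction blank and a water control through both rounds and keeps first-round products away from setup. An assemblage you rarely see in pets, such as E, makes a handy positive control because carryover stands out. Record any additives you rely on, such as 5% DMSO for the GC-rich 18S target.

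Use tpi too for A or B subtyping, discordant calls or outbreaks. Eight days is reasonable for a result that seldom changes immediate treatment. If clinics ever want faster reports, look at batching and sequencing submission days first. Any change to reagents or cycling can be checked on 10 to 20 archived extracts before adoption.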